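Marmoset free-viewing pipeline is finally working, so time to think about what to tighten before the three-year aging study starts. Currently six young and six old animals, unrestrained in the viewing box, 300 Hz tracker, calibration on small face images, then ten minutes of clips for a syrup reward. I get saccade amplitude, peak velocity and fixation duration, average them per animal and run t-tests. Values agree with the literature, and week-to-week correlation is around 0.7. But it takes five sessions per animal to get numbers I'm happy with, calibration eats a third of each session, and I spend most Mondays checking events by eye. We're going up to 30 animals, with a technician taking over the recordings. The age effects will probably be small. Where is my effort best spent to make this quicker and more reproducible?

Automate the event checking first, since Mondays won't stretch to 30 animals. Tune rejection rules against your hand-checked sessions, test them on held-out animals of both ages, then freeze them. Review only flagged sessions plus a random 5 to 10%, blind to age.

Next, try reusing each animal's calibration, with a check on three to five faces before and after the clips. Recalibrate when error exceeds about a degree. Include off-center faces, because gain errors can masquerade as age effects, and fix the syrup spout's position to steady viewing distance.

Be careful about cutting sessions. If 0.7 is your single-session reliability, averaging three gives about 0.88, against 0.92 for five, so three should do for group comparisons. Keep five at baseline and endpoint if small within-animal changes are the target, or throughout if 0.7 describes your five-session averages.

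Your t-tests are fine for now, but use a mixed model for repeated visits, separating starting age from time in study. Choose one primary outcome, such as peak velocity adjusted for amplitude, and simulate power from your pilot. Log percent invalid samples too, since gaps can clip saccades even in accepted sessions. This may matter less at 300 Hz, but if loss varies with age, report the age effect with and without it as a continuous covariate.

For the handover, write a one-page protocol fixing time of day, lighting, clips and reward. Have both of you record the same six animals before baseline, so a change of handler cannot be mistaken for aging.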